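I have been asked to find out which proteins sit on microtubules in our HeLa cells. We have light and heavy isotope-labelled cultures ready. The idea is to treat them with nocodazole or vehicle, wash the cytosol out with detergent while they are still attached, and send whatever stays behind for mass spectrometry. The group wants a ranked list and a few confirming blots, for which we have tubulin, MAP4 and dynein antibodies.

First I need to think about what stays on the dish. Nuclei and other insoluble structures remain, and they can collect proteins during treatment. Each change I measure is therefore the gain on those structures minus the loss from microtubules.

That rules out dynein as either a positive control or a loading control. I expect it to rise as tubulin falls, along with dynactin, BICD2 and LIS1, apparently because they move to the nuclear envelope, which survives detergent. The evidence covers few cell types and is partly indirect for the partners, so I will measure the rise here.

My steps are these.

1. I will titrate nocodazole by tubulin staining, starting at 6 µM for one hour and accepting a few stable microtubules. Vehicle and taxol (6 µM, 30 minutes) will run alongside.
2. I will extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol, then dissolve the residue in 8 M urea.
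3. I will confirm that nocodazole has depleted tubulin and MAP4.
4. I will mix labelled residues equally and calculate normalised log2(drug/vehicle) ratios across replicates. After ranking by nocodazole depletion, I will test sliding windows of ten proteins for microtubule annotation enrichment, cutting off where it disappears for ten consecutive windows.
5. I will read losses as likely microtubule association and gains as likely relocation, especially when a complex moves together. Taxol enrichment is optional support, since taxol displaces real binders such as MAP4 and EB3.
6. I will image candidates with and without nocodazole, before and after extraction, checking the nuclear rim first for anything that rises.

I won't label flat or rising proteins as non-binders. Relocation can hide a loss, and weak binders can wash away.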